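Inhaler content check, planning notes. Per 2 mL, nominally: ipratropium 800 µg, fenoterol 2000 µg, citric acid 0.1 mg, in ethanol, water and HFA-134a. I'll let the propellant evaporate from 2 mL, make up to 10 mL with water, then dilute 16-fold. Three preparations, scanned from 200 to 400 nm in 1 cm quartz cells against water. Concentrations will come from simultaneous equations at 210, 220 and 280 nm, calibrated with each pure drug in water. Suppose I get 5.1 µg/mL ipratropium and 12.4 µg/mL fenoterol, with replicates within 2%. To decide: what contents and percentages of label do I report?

I'll follow the drug molecules from canister to cuvette. As the propellant boils away, they are chilled and concentrated in acidified ethanol and water, but both are nonvolatile salts and stay behind. They then dissolve readily in the added water and wait to be scanned. Ipratropium's ester could hydrolyse and fenoterol's phenolic groups could ionise or oxidise, but these changes are favoured by alkali. In mildly acidic to neutral water over a working session, I expect both drugs to remain in the same form as the standards.

What else travels with them and might absorb at 210 nm? The overall dilution is equivalent to 160 mL, so citric acid ends up at about 0.6 µg/mL, or 3 µM. With a rough molar absorptivity of 200, it contributes less than 0.001 absorbance, against something of the order of 0.1 from ipratropium. It would need to be several times larger to matter much. The propellant has gone, and ethanol is at most about 1% of the final solution, too little to absorb appreciably or shift the spectra. I am therefore comfortable with the water blank and aqueous standards.

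Multiplying by 160 mL, I would report 816 µg of ipratropium per 2 mL, which is 102% of label, and 1984 µg of fenoterol per 2 mL, which is 99.2% of label. With replicates within 2%, both agree with their nominal contents.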